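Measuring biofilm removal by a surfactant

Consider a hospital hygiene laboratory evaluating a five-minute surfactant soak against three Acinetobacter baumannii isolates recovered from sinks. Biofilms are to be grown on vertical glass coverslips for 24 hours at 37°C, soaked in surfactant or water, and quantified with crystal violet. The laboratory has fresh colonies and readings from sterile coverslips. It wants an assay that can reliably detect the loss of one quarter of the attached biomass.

A partial loss is easiest to measure against a heavy control biofilm, and obtaining one begins with a static starter. The customary shaken culture can be usable, but it yields much less biofilm even when diluted to an identical optical density. Quorum sensing is the probable, though unconfirmed, cause of this carryover.

Each isolate is therefore grown motionless in low-salt LB for about 24 hours at 37°C, with vessel, volume and age standardized and reported. The culture is mixed only at harvest and diluted at once to OD600 0.05. The required volume is 0.05 times the final volume divided by the measured OD, so a starter reading 0.50 contributes 4 mL to a final 40 mL. No shaken subculture intervenes, and soaked and control coverslips share the same starter condition.

The direction of the effect is more certain than its size. For every isolate, at least three independent static starters should be compared with equally old shaken ones at the same inoculum density. The ratio of their blank-corrected signals estimates the gain, and replicate scatter should be well below one quarter of the static control signal.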